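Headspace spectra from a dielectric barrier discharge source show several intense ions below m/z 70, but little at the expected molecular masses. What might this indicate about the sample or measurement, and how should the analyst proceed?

The likeliest explanation is that the analytes are fragmenting, either in the discharge or on their way into the mass spectrometer. The low-mass ions could also be background or abundant small volatiles, with the target compounds too dilute to see. The quickest way to distinguish these is to run a blank, the sample and a standard of one expected compound under identical conditions.

Ions that are equally strong in the blank are background. In positive mode, m/z 37 and 55 are typically water clusters, though 55 can also be a fragment, while 47 and 59 often come from ethanol and acetone in laboratory air. If the standard gives its molecular ion but the sample shows only background, warm the sample to 40 to 60 °C in a sealed vial for 15 minutes, and use a short, heated transfer line.

If the standard produces the same small ions, such as 41, 43, 45, 57 or 69, fragmentation is the cause. Reduce the cone or in-source collision voltage first, then lower the discharge voltage to just above where the plasma is stable, and finally reduce the inlet temperature. Change one setting at a time and follow the ratio of parent to fragment. Humidified nitrogen often helps by favouring gentle proton transfer. Alcohols and many aldehydes lose water even under mild conditions, so look 17 below the molecular mass, as well as at 1 and 18 above it for protonated and ammonium forms.

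If dry cylinder gas feeds a closed active-capillary source, check humidity before changing voltages. Scan a blank from m/z 10, looking for 29 with 30 and 32 instead of water clusters. The 29 is probably N₂H⁺, which protonates small ketones energetically enough to break them without collision energy. Bubble the carrier through pure water, wait about ten minutes and see whether the parents return.

If the ions appear only with the sample, they may be real volatiles. A major component such as ethanol can consume the available charge, so try diluting the headspace tenfold and see whether the heavier ions gain ground.

Should the standard give no response, check for leaks, confirm that the ion optics are tuned for the expected masses, and try negative mode for acids. When the identities remain uncertain, headspace GC-MS is the best fallback, because small fragments are shared by too many compounds to identify any one of them.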